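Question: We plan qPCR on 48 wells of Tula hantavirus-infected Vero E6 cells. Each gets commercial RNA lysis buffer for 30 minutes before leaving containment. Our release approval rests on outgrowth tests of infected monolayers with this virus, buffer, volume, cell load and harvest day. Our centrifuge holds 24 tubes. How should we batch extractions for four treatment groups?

Best answer: Your batching assumes that a chemical kills an agent sitting inside cells. Such assumptions can fail when the evidence comes from cleaner material, which lacks the real sample's protection. Unheated 1% SDS, for instance, hits free hantavirus hard yet leaves monolayers infectious after 30 minutes, while milder 0.5% NP-40 leaves nothing detectable.

That error needs a gap between what was tested and what is treated. Your approval rests on matching infected monolayers, and RNA lysis buffers are known to leave no detectable virus in this system.

Follow the approved procedure as written. Run two batches of 24, each with six wells from every group, randomise the tube order, and include batch in your analysis.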